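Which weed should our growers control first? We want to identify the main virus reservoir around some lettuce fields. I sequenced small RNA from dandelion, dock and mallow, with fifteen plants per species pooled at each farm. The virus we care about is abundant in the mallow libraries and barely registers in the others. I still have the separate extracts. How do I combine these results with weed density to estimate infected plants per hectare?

The usual shortcut is to divide the mallow signal by fifteen, call that the least one infected plant would contribute, and score the other weeds as uninfected. But viral small RNA output reflects silencing activity as well as virus quantity. Most of your docks could be infected and still leave a deep library nearly empty, sending growers after the wrong weed.

Run RT-PCR on every species and farm pool, whatever its read count. Match the primers to your assembled sequences, use positive and negative controls, and sequence the amplicons, since host material can give a convincing band. Confirm unexpected positives from fresh extractions. Wherever a pool amplifies, assay its fifteen members separately.

For each species and farm, calculate:

Infected plants per hectare = plants per hectare × (positive individuals / individuals tested).

Carry the binomial interval on that fraction through the calculation, along with any uncertainty in density. Pools with sequencing alone get "undetermined" and no estimate. Also keep those stray dandelion and dock reads, because sparse reads of mixed lengths can accompany real infection.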